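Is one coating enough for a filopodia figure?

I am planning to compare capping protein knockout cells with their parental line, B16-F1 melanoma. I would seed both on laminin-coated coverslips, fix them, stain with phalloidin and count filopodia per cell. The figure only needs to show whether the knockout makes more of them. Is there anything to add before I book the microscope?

Best answer: One coating will do for your experiment.

The time to add another is when a strongly adherent capping protein knockout looks negative. The established example is NIH 3T3 fibroblasts on fibronectin. They load up on stress fibers and focal adhesions there, and their numerous filopodia show up when they are plated on bare glass or poly-L-lysine. Someone looking only at fibronectin would miss the phenotype.

You are using B16-F1 cells on laminin, and those knockouts form abundant filopodia on that very coating. There is no hidden phenotype for an extra set of coverslips to uncover.

Coat all the coverslips together, give both lines the same serum and spreading time, and process them side by side. Use one definition of a filopodium throughout, count without knowing the genotype, and repeat with independent platings. When you write the legend, say that the comparison was made on laminin. Go ahead and book the microscope for the experiment as you described it.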